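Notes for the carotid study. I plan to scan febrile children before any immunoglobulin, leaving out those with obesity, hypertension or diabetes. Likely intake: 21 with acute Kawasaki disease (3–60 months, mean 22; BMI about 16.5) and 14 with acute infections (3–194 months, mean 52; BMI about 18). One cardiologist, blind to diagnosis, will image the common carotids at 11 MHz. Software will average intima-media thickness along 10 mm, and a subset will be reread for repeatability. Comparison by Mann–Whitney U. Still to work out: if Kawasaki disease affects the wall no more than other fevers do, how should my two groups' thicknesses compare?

I picture the carotid wall in one of these children. It has been exposed to fever and cytokines for days, and it stretches and thins slightly with every beat. During the wait and the transfer to the couch, crying may raise the pressure, but that passes as the child settles. Any inflammatory swelling persists through those minutes, and no immunoglobulin has yet acted on it. The wall is therefore still in the state I want to measure. Toddlers may struggle more, but quiet, end-diastolic frames should keep that effect small.

The control wall has also had, on average, 30 more months to grow, in a child whose BMI is about 1.5 units higher. Could that separate my groups? Thickness changes slowly in childhood, at roughly 0.01 mm a year or less, and a small BMI gap without obesity adds little. I estimate a control advantage of roughly 0.01 to 0.02 mm, against a spread between children of perhaps 0.05 mm. With 21 and 14 children, I would need about 0.035 mm to reach significance. The few teenagers may have thicker walls, but ranking limits their influence, and they probably inflate the mean age gap.

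If Kawasaki disease has no extra effect, I expect similar, broadly overlapping thicknesses, roughly 0.4 to 0.5 mm, with controls perhaps marginally thicker and a nonsignificant Mann–Whitney result. I can check this among children aged 60 months or less. The imbalance would slightly conceal Kawasaki thickening, so it would not explain clearly thicker walls in that group.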